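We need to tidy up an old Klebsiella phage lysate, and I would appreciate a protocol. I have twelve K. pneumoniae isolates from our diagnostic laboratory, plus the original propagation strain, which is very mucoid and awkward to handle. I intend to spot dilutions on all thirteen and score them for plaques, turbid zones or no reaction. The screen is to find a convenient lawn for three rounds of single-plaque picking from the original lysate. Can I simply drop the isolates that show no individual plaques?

Yes, drop them. You need a lawn from which you can pick a single plaque, and an isolate giving only a turbid zone cannot provide one. If you were mapping host range, those isolates would deserve a broth test, since a minority of clinical K. pneumoniae with that appearance raise the phage titre in liquid. For your purpose, even a large rise would leave the isolate unsuitable.

I would proceed as follows.

1. Grow all thirteen strains to exponential phase and pour a soft-agar lawn of each. Leave an area of every lawn free of phage so that you can judge its background.
2. Spot 10 µL of each tenfold dilution of the lysate, let the drops dry, and incubate overnight at 37 °C.
3. Shortlist isolates that form even lawns with distinct plaques and no plaques in the untreated area.
4. Confirm the shortlist on whole-plate overlays beside the propagation strain. Divide each isolate's titre by the propagation-strain titre and favour a ratio near one. A lawn that plates the stock very poorly could lead you to pick an unrepresentative variant.
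5. On the chosen lawn, plate a dilution that gives widely separated plaques. Pick one typical plaque with a sterile tip into phage buffer and let the phage diffuse out.
6. Dilute that suspension, replate it and pick again, until you have completed three rounds and the plaques look consistent.
7. Grow a lysate from the last plaque, remove the cells by centrifugation and filtration, and titrate it. Record the strain used and keep some of the old lysate.

In your notebook, describe the rejected isolates as unsuitable for plaque purification, since that is what the screen assesses. Use the most convenient isolate that plates about as well as the original strain, and if none qualifies, purify on the original strain.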